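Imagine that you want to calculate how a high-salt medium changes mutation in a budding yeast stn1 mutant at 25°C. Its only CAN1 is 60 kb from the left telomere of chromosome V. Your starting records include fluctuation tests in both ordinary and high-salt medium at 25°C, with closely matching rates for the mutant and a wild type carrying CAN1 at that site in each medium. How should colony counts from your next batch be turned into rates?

A capping mutant can carry hypermutable single-stranded DNA far from a telomere while growing normally. That matters when good growth is the only ground for calling a reporter unaffected. Here the rates already match wild type at the same position and temperature in both media, so the ordinary calculation applies.

1. Start from how the counts are produced. Grow at least twelve separate colonies on each medium at 25°C, suspend each one, and plate dilutions on YPD and canavanine medium. After correcting for dilution and volume, you have N viable cells and r resistant cells per colony. The mutant frequency is f = r/N.

2. Relate mutations to growth. Every division adds one cell, so an increase of dn cells brings an average of μ dn new mutations, where μ is the rate per division.

3. Allow for inheritance. A mutant born when the colony contains n cells multiplies along with its neighbors and ends up as N/n cells. Its share of the final colony is 1/n, so each small interval of growth adds μ dn/n to f. This accumulation is why frequency cannot simply be reported as rate.

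4. Set the limits. A typical colony has no mutants until it approaches 1/μ cells. Integrating from that size to N gives f = μ ln(Nμ), or μ = f/ln(Nμ).

5. Solve for each colony. With a few tens of resistant cells or more, you can start with μ = f on the right-hand side, calculate a new μ, and repeat until the value settles.

6. Summarize each medium by its median rate and 95% confidence interval. The median resists the occasional colony in which a very early mutation produces a huge count.

Keep the reporter where it is, divide the high-salt median by the ordinary-medium median, and report that ratio as the effect of salt.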